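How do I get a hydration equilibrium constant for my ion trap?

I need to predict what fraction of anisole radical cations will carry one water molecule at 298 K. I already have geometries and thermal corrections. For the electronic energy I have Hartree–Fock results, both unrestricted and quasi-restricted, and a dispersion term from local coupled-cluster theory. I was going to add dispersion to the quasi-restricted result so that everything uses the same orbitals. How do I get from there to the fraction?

Best answer: Change that sum first. In HFLD, only dispersion requires restricted orbitals, and unrestricted Hartree–Fock (UHF) is the better default for the rest. With aromatic radical cations and water, the quasi-restricted choice can add error approaching 1 kcal/mol. At your temperature, a full kcal/mol changes K about fivefold.

Take the counterpoise-corrected ΔE_int = E_UHF(complex) − E_UHF(cation) − E_UHF(water) + E_disp, keeping your dispersion from quasi-restricted orbitals.

Then look at ⟨S²⟩ for both the complex and the bare cation. Stay with UHF unless you find strong contamination, for which about 0.2 above 0.75 is a rough warning. In that event, also calculate quasi-restricted and ROHF totals and let DLPNO-CCSD(T) decide. One such check is worthwhile anyway, since the evidence for the UHF advantage is narrow.

Add the fragment deformation energies and your zero-point, thermal and entropy corrections to obtain ΔG°. Then K = exp(−ΔG°/RT). If only one water binds, the hydrated fraction is Kx/(1 + Kx), where x is the water pressure divided by the standard pressure.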